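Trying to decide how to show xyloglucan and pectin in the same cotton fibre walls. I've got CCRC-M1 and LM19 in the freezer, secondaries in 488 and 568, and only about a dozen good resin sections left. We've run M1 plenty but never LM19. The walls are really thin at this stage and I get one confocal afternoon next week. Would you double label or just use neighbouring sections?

I'd double label. CCRC-M1 is mouse and LM19 is rat, so they can be detected separately, and matching very thin fibre walls between sections is difficult. Both secondaries must be cross-adsorbed against the other species, and the anti-rat must recognise IgM for LM19.

Check your M1 buffer, since both antibodies will share it. Ordinary PBS or TBS is fine, but the 500 mM NaCl in many CCRC protocols may weaken LM19 binding. If yours has that much, run the trials with 100 mM NaCl for washes and antibody dilutions, and check that M1 keeps its usual pattern and background.

I'd spend the sections this way, checking the first five on any fluorescence microscope before your booking:

- Use two for LM19 alone, at 1:10 and 1:50, and one for M1 alone. Give these both secondaries to reveal cross-reactivity.
- Use one without primaries and one for a trial double label.
- Keep four for the final labeling and three in reserve.

Block in 3% BSA/PBS for 30 minutes, then apply the mixed primaries for two hours, with M1 at your usual dilution. Wash, add both secondaries at 1:200 for an hour, wash again and mount in antifade.

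If LM19 is faint, the young walls may be highly methylesterified. Try a spare with 0.1 M sodium carbonate for an hour, remembering that this shows total homogalacturonan rather than its native esterification. Skip pectate lyase on the doubles, as it removes LM19's target. Fall back on neighbouring sections if the secondaries cross-react, either signal drops in the mixture or the antibodies need different buffers.

On the confocal, scan sequentially with a 1.4 NA oil objective and pixels around 70 nm. Resolution is about 200 nm, so overlap shows that both epitopes share a wall, while separating its layers may need immunogold TEM.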